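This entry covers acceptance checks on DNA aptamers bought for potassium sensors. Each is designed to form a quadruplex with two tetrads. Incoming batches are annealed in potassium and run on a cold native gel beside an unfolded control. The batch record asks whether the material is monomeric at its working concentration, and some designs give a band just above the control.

1. Do not reject slow batches, because loop topology alone can place monomers behind unfolded DNA, among multimers.
2. Measure imino NMR shifts. Two-tetrad monomers show several above 12.0 ppm, whereas multimers fall mostly below 11.7 ppm.
3. Exchange into D2O. Signals surviving overnight indicate the buried tetrads of multimers.
4. Melt and cool slowly at working concentration, since hysteresis suggests association.
5. Dilute DNA and potassium tenfold, separately, because this favours monomer peaks.
6. Record every concentration, since NMR samples can contain multimers that are negligible in use.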